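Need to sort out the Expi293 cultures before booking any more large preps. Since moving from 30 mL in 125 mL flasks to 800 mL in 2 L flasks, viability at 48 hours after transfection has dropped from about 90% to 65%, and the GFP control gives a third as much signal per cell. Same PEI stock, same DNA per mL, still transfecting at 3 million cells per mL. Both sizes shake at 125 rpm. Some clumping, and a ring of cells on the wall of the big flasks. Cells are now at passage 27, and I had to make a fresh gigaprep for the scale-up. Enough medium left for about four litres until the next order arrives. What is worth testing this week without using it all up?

My best bet is poor mixing and gas exchange. You've gone from 24% to 40% fill in a much deeper culture, and oxygen demand is high at that density. The gigaprep changed at the same time, though, so test both. These are the suspects in order:

1. The big flasks are too full. Try 500 mL in a vented 2 L flask. Check the shaker's orbit too, since 125 rpm suits a 19 mm throw, whereas 50 mm needs about 95 rpm. The ring and clumps can also come from excessive agitation, so lower the volume before raising the speed.
2. The new DNA carries endotoxin or contains less intact plasmid than you think. Run it on a gel beside the old prep and measure it with a dye assay, because RNA inflates A260. If it performs badly, remake it with an endotoxin-free kit.
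3. The complexes form differently in bulk. Keep the DNA concentration during complexing and the incubation time the same as at small scale, mix promptly, and add while swirling.

Passage 27 is unlikely to explain a sudden drop, but thaw a fresh vial now, as you'll need it soon.

From one pool of cells, set up duplicate 30 mL transfections with the old DNA (or any proven prep) and the new DNA, plus one 500 mL transfection with the new DNA. Immediately after adding the complexes, move 30 mL from the big flask into a small one. Read viability and GFP at 48 hours. This costs about a litre, including the seed culture.

If only the old DNA works, blame the gigaprep. If both DNAs work but the transferred sample fails, fix the complexing. If only the big flask fails, it's still aeration or agitation. If everything works, the fill was probably responsible and you can book preps at 500 mL.

Should you need protein before it's settled, use several 500 mL flasks with 120 mL each, complexed separately.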